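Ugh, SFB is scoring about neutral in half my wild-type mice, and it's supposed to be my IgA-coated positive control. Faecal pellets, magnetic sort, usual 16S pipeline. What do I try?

Look at raw SFB counts in both fractions first. Faecal SFB can be scarce, and a few reads plus a pseudocount will score about neutral. If the neutral mice share cages or a supplier, check colonisation by SFB qPCR on unsorted pellets. Treat near-absent SFB as missing, and use ileal contents or confirmed colonised mice for your control.

If SFB is plentiful in both fractions, suspect poor separation, especially if it tracks sort day. Check both by flow. Bright negatives call for less input or more beads, while impure positives need extra washes or a second column.

If qPCR finds plenty but both fractions have little, you're probably losing filaments during clarification. Compare material before and after spinning and straining, then try a gentler spin (around 50 g) and a 70 µm strainer.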